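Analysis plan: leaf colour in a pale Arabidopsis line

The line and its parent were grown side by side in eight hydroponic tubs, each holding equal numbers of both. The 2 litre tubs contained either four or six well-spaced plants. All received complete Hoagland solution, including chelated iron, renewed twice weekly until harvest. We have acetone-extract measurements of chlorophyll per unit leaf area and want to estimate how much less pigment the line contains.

These readings reflect each genotype's pigment content under the nutrition it received. When iron is withheld, they can also reflect stocking, because induced transporters bring in manganese and zinc that seem to aggravate chlorosis, and crowded plants get less of both. Here iron was supplied throughout, so that starvation effect calls for no adjustment.

We will average chlorophyll by genotype within each tub, subtract the line's value from the parent's, and report the mean of the eight differences with a paired t confidence interval. All tubs will be included.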